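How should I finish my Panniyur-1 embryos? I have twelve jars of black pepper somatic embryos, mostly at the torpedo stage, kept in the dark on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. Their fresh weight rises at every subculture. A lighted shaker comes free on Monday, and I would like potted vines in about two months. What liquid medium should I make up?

Most people would simply raise the sucrose to 3%. Plenty of plantlets form, but their taproots are weak, so expect about half to die during hardening, even after rooting on charcoal medium.

Instead, make hormone-free liquid SH with 30 g/L glucose and no sucrose. Shake under 16-hour days, refresh at day 15, and pot directly around day 30, under clear bags. Glucose produces thick, branched taproots, and almost all such plants should live. Few varieties have been checked, so follow three flasks of each sugar through hardening before committing all your jars.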